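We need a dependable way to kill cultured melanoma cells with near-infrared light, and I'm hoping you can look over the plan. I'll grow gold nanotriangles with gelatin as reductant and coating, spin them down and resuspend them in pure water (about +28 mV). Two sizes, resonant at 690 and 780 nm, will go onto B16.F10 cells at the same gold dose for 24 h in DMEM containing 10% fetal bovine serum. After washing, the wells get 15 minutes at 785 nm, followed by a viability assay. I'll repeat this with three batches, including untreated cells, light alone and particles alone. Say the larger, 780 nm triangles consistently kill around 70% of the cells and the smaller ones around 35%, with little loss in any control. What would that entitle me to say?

Your controls deal with the main alternative, since neither particle toxicity nor the laser alone can explain losses of 35–70% when each does little separately. Gold can add background to a colorimetric viability assay, but that would tend to hide killing, and the particles-alone wells should expose any large interference.

The less certain part is why the larger triangles win. Their resonance matches the laser, which is the likeliest explanation. However, equal gold added does not mean equal gold retained after washing. Serum proteins will mask the positive charge measured in water, size affects settling and uptake, and clustering in endosomes can shift the spectra. Uptake differences could plausibly contribute to a twofold gap, particularly because killing rises steeply with temperature. That limits the explanation but leaves the practical comparison intact.

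You could say that both preparations reproducibly cause light-dependent killing of B16.F10 cells, consistent with photothermal heating, and that the 780 nm triangles kill about twice as many at this gold dose and exposure. They are the ones to take forward, bearing in mind that about 30% of cells survive. To credit resonance matching specifically, you would need to measure cell-associated gold and heating in the loaded wells.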